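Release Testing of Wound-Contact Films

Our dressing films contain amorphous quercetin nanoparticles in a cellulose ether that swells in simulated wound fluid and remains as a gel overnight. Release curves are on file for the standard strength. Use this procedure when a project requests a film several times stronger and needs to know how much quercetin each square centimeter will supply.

1. Test the requested, standard and intermediate strengths together. Scaling from old curves is unsafe because a richer film can supply less total drug, probably through precipitation within the lasting gel. This is unproven for quercetin dressings, so measure it.

2. Prepare low standards and dilute sparingly, since only a few percent may emerge. Multiply assayed payload by area and that fraction, then divide by fluid volume to estimate concentration.

3. Keep the full dose below measured solubility, so that fluid saturation cannot explain a plateau.

4. Report complete curves in mg/cm² as well as percent, because percentages obscure a fall in delivered mass. Investigate such a fall, or early flattening, by residue assay and X-ray diffraction.

5. If delivery drops, replace the base polymer with one that breaks down sooner, such as hydroxypropyl starch, and time both films' disintegration. Plasticizer changes and additives useful at standard strength are unlikely to overcome a persistent gel.

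6. Retest release, dose uniformity and stored-film crystallinity, because a new base can introduce its own faults.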